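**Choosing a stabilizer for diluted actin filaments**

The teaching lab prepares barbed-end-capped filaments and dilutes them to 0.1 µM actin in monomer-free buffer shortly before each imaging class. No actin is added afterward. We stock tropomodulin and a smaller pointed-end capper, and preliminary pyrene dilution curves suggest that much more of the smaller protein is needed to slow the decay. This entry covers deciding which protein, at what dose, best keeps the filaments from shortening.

Dilution curves can understate a capper's potency when the aim is to block growth, because preventing addition and preventing loss are separate activities. Here the actin stays at 0.1 µM, well below the pointed-end critical concentration of about 0.6 µM, so those ends shrink throughout. The usual depolymerization assay measures exactly the protection required, and its ranking can be used directly.

1. Polymerize 10 µM actin, 20% pyrene-labeled, with 0.1 µM capping protein. Blocking the barbed ends makes the signal report mainly on pointed ends.

2. Incubate portions with a concentration series of each stabilizer, and keep one portion without either. Using one filament batch keeps the number of ends comparable.

3. Dilute to 0.1 µM actin in the class buffer, with the stabilizer at its intended final concentration. This prevents dilution from stripping away the protection being tested. Pipette gently, because broken filaments expose new ends.

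4. Fit each fluorescence decay to a single exponential, and divide its rate by the control rate. This puts both proteins on the same scale.

5. Fit the relative rates to r = 1 − A·c/(K + c), in which c is stabilizer concentration, A is the greatest fractional protection and K is the midpoint. Extend the series if it has not leveled off, since A and K are otherwise poorly determined.

6. Record K as a half-maximal inhibitory concentration for depolymerization. That label tells later users what was measured.

7. Choose the protein that gives sufficient protection at a practical dose. A concentration of nine times K delivers 90% of its maximal effect. If the full curves confirm that tropomodulin reaches a similar plateau with much less protein, use tropomodulin.

8. Hold one preparation at that dose for the length of a class, then image it. Capping slows loss without necessarily stopping it, so this confirms that usable filaments remain.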